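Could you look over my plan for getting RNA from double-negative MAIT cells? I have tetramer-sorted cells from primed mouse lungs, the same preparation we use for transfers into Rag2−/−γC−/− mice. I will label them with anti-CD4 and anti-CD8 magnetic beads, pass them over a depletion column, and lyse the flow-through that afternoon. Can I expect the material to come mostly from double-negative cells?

A population's final makeup reflects both its depletion and whatever happens afterwards. When MAIT cells expand in lymphocyte-deficient mice after brief anti-CD4 and anti-CD8 treatment, all three subsets persist, so that regimen does not yield a double-negative graft. Your cells are physically separated and lysed the same afternoon, with no opportunity to expand. You can therefore expect mostly double-negative material. Keep the cells cold, run the column as planned, and check an aliquot's purity with antibody clones that the beads do not block. Then lyse the rest.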